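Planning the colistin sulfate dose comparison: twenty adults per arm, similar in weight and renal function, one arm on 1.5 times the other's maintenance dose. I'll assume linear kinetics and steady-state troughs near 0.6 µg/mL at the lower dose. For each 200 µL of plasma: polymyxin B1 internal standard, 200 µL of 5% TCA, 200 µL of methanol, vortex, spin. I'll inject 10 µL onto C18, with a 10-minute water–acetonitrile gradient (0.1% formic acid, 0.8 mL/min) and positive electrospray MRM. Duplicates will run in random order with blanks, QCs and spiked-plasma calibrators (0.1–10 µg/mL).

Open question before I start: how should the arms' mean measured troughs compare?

Linear kinetics take me from 0.6 to 0.9 µg/mL, so I need to ask whether the assay could bend that ratio. Colistin sulfate is the active drug, so there is no prodrug converting in the tube.

Protein precipitation does leave salts and phospholipids that could suppress or enhance ionisation. However, my calibrators are in plasma, polymyxin B1 is a close analogue that should track much of the effect, and the gradient should separate the drugs from the early salts. Any remaining proportional bias cancels between arms. To erase the difference, suppression would have to cut the corrected response by a third in the higher-dose arm alone, which is implausible with similar patients and random run order.

Colistin also sticks to surfaces, but plasma protein and then acidic methanol limit that loss, and the calibrators share it. Both expected levels sit comfortably in range, at six and nine times the lowest standard.

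I expect mean measured troughs near 0.6 and 0.9 µg/mL, a ratio of about 1.5. If between-patient variation is roughly 40%, twenty per arm could give an observed ratio of about 1.2 to 1.9 through sampling alone.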